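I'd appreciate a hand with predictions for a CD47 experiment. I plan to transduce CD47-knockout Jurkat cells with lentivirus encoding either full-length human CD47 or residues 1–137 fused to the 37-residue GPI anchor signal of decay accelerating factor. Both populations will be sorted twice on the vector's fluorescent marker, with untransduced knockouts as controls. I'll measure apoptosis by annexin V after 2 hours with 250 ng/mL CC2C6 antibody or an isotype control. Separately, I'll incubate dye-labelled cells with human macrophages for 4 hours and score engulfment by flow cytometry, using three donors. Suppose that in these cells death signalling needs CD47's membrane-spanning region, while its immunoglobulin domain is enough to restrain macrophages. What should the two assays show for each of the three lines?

I'll start by following the fusion protein to the surface, since sorting on the fluorescent marker only establishes vector expression. Could it stall inside the cell and merely look unable to signal? Residues 1–137 retain the signal peptide and the whole immunoglobulin domain, and the decay accelerating factor sequence is a well-established GPI attachment signal that Jurkat cells can process. Delivery would have to be badly impaired to erase the response, which seems unlikely. Protection from macrophages would also show that the protein arrived, and routine surface staining with CC2C6 would confirm comparable levels and antibody binding.

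Next I follow the cells into the readouts. Could dying cells be eaten preferentially and blur the engulfment result? The assays are separate, so the macrophages' targets never encounter CC2C6, and background death should be low in all three lines. Targets merely stuck to macrophages could add some signal, but with ordinary doublet exclusion I wouldn't expect that to reverse the ranking.

Under your supposition, I expect CC2C6 to raise annexin V staining above isotype only in the full-length line. The knockout should stay at baseline because it has no target, and the GPI line should stay there because it binds antibody but cannot transmit the death signal. Engulfment should be highest for the knockout and lower for both the full-length and GPI lines, to roughly similar levels if surface expression is similar. Absolute uptake will vary between donors, but that pattern should hold within each.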